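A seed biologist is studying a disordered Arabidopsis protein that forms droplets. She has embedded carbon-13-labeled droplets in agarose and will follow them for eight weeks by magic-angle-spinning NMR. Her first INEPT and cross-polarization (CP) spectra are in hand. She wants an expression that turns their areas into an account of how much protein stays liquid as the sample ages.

Start with N mobile molecules. During INEPT, their magnetization spends a total delay tH on protons, where a fraction exp(−tH/T2H) survives transverse relaxation. It then spends tC on carbon, where exp(−tC/T2C) survives. The area is therefore approximately

A = k × N × f, with f = exp(−tH/T2H − tC/T2C),

where k is an instrumental constant. Between two ages,

N2/N1 = (A2/A1) × (f1/f2).

Area tracks population only if f stays fixed. However, droplets can grow a solid shell while the interior stays liquid. If that remaining protein tumbles faster, both T2 values lengthen, and f can grow more than N shrinks. INEPT then rises although solid has accumulated. Since the homogeneous linewidth is 1/(πT2), the lines also sharpen. CP detects rigid protein, so its plateau does not require f to stop changing.

The procedure follows from this.

1. Give each signal its own curve, allowing INEPT a small dip and then a rise over weeks. Never force a decay.
2. Record both immediately after packing and repeatedly for two days. Solid can form within hours, so the first point may contain some.
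3. Fit the early slopes separately. They need not balance, possibly because protein with intermediate motion escapes both experiments.
4. Continue after CP levels off, allowing about 10% uncertainty between sessions.
5. Compare integrals and linewidths, and look for newly resolved J multiplets. Measure T2H and T2C at each age and calculate A/f. A gain that disappears is explained by relaxation.
6. Run gels on supernatants of parallel samples. Fragments suggest proteolysis, and a strengthening intact band suggests dissolution. Confirm that droplets persist.
7. For a bulk condensed phase, expect less dip, a smaller rise, and slower CP growth.

Faster tumbling is a likely explanation, but the evidence is narrow and results differ among laboratories. She should check the pattern in her own protein, especially if it might solidify throughout or if RNA suppresses its aging.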